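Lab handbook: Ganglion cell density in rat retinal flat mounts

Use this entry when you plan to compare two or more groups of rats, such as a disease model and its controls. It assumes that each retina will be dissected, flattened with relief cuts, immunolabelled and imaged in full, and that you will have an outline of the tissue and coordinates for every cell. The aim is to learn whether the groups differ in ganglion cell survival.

Whenever coverage varies, compare density in the disc-aligned region that all mounts contain, and give whole-mount density with it. The centre and mid-periphery are about three to six times denser than the edge, so omitting the outer 30% of the area raises the mean by nearly a fifth with the cells unchanged.

1. Mark the superior pole during dissection, because you will need it to orient the maps.

2. Plot mount area by group and examine each rim for an intact ora serrata, ideally with the slides coded. This helps separate missing tissue from a small retina. Area alone reveals neither the cause nor the number of cells.

3. Choose the measure. Complete mounts of similar size need only whole-mount density. Smaller mounts with intact rims suggest smaller eyes or shrinkage, so use total counts or regions scaled to the disc-to-ora distance. For unequal coverage, continue below.

4. Centre each map on the optic disc with superior at the top, so that positions correspond between retinas. They match anatomically only if the retinas began the same size.

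5. Close the relief cuts, so that gaps are not mistaken for missing retina. Bin the pixels into 1 µm rings around the disc, order each ring by angle from superior, and drop the empty pixels.

6. Overlay the maps from all groups and keep the positions that have tissue in every one. Use this single mask throughout, since a separate mask for each group would bring the mismatch back. It may exclude the outer 30% or so of the combined outline.

7. Average each retina's density within the mask and compare the groups. Every mount now contributes the same extent of retina.

8. Report both densities together, because the mask omits the periphery and neither measure has proven accuracy against true density. Base your comparison on the shared region, and state its boundaries.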